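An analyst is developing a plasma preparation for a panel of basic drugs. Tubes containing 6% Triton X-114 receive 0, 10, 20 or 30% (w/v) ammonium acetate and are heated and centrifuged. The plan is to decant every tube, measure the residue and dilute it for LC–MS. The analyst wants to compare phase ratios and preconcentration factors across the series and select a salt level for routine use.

**Question 1. Why might treating every tube identically give an unfair comparison?**

The residue may mean different things in different tubes. At 0 or 10% salt, expect surfactant beneath a single aqueous layer, so decanting isolates it. At 20 or 30%, the surfactant can be held between two aqueous layers, and decanting leaves the lower one in place. Those residues are then too large, too dilute and too salty. The error repeats from tube to tube, so good precision will not expose it.

**Question 2. How should the analyst obtain valid volumes and ratios?**

The analyst should inspect a pilot plasma tube at every salt level, counting layers and identifying the viscous phase. The upper liquid is decanted and measured as Vupper. Wherever three layers formed, a microsyringe is inserted to the base of the tube, and the lower liquid is slowly withdrawn and measured as Vlower. This must happen before the extract is measured or diluted. Once another spin shows no remaining water, the surfactant volume, Vs, is read and ethanol is added.

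The phase ratio is Vs/(Vupper + Vlower), and the theoretical preconcentration factor is Vsample/Vs. The report should define Vsample as plasma or total mixture and account for the ethanol. Omitting the syringe step makes the apparent Vs too large by a factor of 1 + Vlower/Vs.

**Question 3. Which condition should be preferred, and what needs verifying?**

Ten percent is the sensible starting point because it normally avoids the third layer. Expect only a modest recovery gain at 20%, and possibly a loss at 30%. For basic drugs, raising the pH to about 10 is a better first move.

Recovery is verified with spikes added before and after extraction, alongside assays of the removed liquids and a separate matrix-effect test. The point between 10 and 20% where a third layer appears is unknown, and the pattern may not transfer between systems. Any change of salt, surfactant, matrix, pH or temperature calls for another inspection.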